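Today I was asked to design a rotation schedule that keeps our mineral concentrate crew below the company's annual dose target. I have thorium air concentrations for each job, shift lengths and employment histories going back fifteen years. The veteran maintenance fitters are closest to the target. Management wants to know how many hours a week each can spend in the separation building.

These concentrations come from occasional filters pooled across people, so my fitters' real intakes could be several times higher, making my permitted hours too generous. I will verify sampler efficiency, group uniformity and breathing rate. Before fixing hours, I also need repeated urine or lung thorium measurements from the veterans, wherever detectable. Subtracting control background and dividing by the ICRP Type S prediction for 1 Bq/day over their careers gives average Bq/day. I will compare that with career air estimates, investigate persistent mismatches, and build the schedule from reassessed intakes and current conditions.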